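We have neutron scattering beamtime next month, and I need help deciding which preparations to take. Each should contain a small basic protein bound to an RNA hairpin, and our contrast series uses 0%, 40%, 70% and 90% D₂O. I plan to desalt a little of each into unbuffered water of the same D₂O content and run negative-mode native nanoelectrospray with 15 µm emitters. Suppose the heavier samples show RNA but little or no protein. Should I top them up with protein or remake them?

Do neither on the strength of those spectra. Perfectly good preparations can give that pattern, because D₂O suppresses many proteins in negative mode while hairpin RNA is largely spared. With unbuffered water and emitters like yours, a small basic protein's signal-to-noise falls around tenfold by 25% D₂O, and its peaks are gone at 90%. Topping up could put excess protein into a sound sample and distort your scattering curves.

1. Check for protein in positive mode at every contrast, and examine the 0% sample in negative mode as well. This step matters most for your decision. Use it to establish presence, without treating peak heights as the protein-to-RNA ratio.

2. Before interpreting any missing negative-ion peak, split one preparation into matched aliquots in H₂O and at your working D₂O fractions. Hold buffer, concentration, emitter size and settings constant. Allow for isotope broadening, which by itself can take about half of a small protein's signal-to-noise at 25% D₂O. If the decline greatly exceeds what broadening explains, the solvent is distorting your check.

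3. If you also need negative-mode protein peaks from D₂O, move to emitters of about 1 µm. For an isolated protein, these give resolved peaks at close to 90% D₂O with some leftover adducts, and ammonium acetate also reduces sodium adducts. In-source activation gives partial recovery too, with 100 V working at 50% D₂O, although the value depends on the instrument. The benefit of these measures isn't established for a complex like yours, so try them alongside the H₂O aliquot. Leave activation out when assessing binding, since it can separate the partners.

4. If you ever need to see RNA that is buried under peptide peaks, your original set-up at about 90% D₂O, without ammonium salt, is a useful way to do so. Such a spectrum is no guide to composition.

Pack the preparations that show protein in positive mode and RNA in negative mode and that pass your usual scattering quality checks, and save the remaking for those that fail.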